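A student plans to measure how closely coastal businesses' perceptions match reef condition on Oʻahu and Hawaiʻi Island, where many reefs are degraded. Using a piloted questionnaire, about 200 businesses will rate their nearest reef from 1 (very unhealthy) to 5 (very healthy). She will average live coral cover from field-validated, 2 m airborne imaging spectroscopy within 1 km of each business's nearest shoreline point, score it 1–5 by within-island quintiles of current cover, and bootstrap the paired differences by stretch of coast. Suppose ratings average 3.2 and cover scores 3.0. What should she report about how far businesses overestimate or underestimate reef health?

Let's start with what moves each number. The imagery responds to live coral, but once we convert cover to quintiles, we keep only each site's rank on its island. A fifth of sites get each score, so the mean is 3 by construction.

Now let's kill nine-tenths of the coral everywhere. The ranks stay put, and our cover score still averages 3.0. If businesses kept answering 3.2, we would report the same small gap despite enormous optimism. Next, let's make every reef pristine and have businesses correctly answer 5. We would report a two-point overestimate where none existed.

Could that distortion be small here? We would need the middle quintile to happen to mean middling health on both islands. With many reefs degraded, it could easily represent poor condition, and a shift of just one category is five times our 0.2 gap. Bootstrapping measures sampling uncertainty, so it cannot supply the missing calibration. We should also remember that cover is only part of health, since wave-exposed reefs can be naturally sparse.

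She should report that ratings averaged 3.2, slightly above the questionnaire's midpoint, and that this comparison cannot establish how far businesses overestimate or underestimate health. Substantial overestimation is plausible, but 0.2 does not measure it. She can use within-island rank correlations to ask whether businesses near better reefs give higher ratings. To estimate bias, we need to rescore the raw cover against independent, habitat-appropriate health thresholds and show sensitivity to those thresholds, or ask businesses to estimate percentage cover directly.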